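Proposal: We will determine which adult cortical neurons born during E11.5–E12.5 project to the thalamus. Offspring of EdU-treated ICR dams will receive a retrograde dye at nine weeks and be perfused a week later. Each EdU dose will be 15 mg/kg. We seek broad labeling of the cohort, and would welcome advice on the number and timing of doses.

Review: The open choice is how hard to dose a pregnancy whose offspring are needed months later. Aiming only at coverage favors short intervals, but cumulative treatment can forfeit the animals around birth, to a degree that varies with stage.

The natural choice here, every four hours, is tolerable during E10.5–E11.5. In your window it leaves almost all pups stillborn or abandoned, for unknown reasons, and the tracing would never take place.

Please make survival the first criterion. Specify four intraperitoneal injections six hours apart, starting at noon on E11.5. These allow live offspring while marking about five times as many subplate neurons per area as a lone dose. Rear pilot litters before scheduling surgery, since the yield is uncertain. If losses are heavy, reduce the number of injections and widen the spacing. Smaller doses at four-hour intervals remain untested.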